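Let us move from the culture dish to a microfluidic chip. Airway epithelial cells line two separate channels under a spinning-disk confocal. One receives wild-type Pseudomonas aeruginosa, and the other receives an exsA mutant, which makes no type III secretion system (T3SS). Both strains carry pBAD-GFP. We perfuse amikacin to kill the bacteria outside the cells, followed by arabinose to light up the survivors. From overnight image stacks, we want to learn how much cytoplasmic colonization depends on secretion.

That design looks fair, but inducing pBAD-GFP with arabinose can weaken secretion and cytoplasmic spread. The mutant stays in vacuoles anyway, so wild type drifts toward it. Instead, give wild type a T3SS-promoter GFP reporter, and perfuse arabinose only through the channel holding the mutant, which cannot activate that reporter. Your wild-type results then describe T3SS-expressing bacteria and undercount vacuolar ones. The evidence covers just one background and construct, so first compare wild-type spread under both labels on your chip, and check secretion with and without induction.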